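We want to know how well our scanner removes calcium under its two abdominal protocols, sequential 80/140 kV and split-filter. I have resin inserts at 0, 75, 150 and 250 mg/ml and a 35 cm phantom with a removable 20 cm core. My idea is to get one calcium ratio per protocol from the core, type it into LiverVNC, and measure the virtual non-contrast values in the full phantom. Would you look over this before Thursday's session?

As planned, you would largely be measuring a software mismatch. By default, LiverVNC applies iodine's size dependence to your ratio, and calcium's is weaker. Approximately,

calculated/true concentration = (R_true − 1)/(R_effective − 1).

Sequential ratios can climb with size, so R_effective ends up too large and around 20% of the calcium stays in the image. Split-filter ratios can drop, apparently taking the denominator to zero or below, so inserts may turn fully black or fully white. Extra dose will not cure either problem.

On Thursday, scan both sizes with both protocols and regress low-energy HU on high-energy HU. Those four slopes show your own size trends, which matters because this behaviour is documented for just one scanner and software version.

Then turn the iodine beam-hardening correction off and process each scan with the slope for its own size and protocol. Use fat and resin as the basis pair, and calibrate enhancement separately for all four conditions. Score removal relative to the 0 mg/ml insert. A positive trend with concentration calls for a smaller ratio, and a negative trend calls for a larger one.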